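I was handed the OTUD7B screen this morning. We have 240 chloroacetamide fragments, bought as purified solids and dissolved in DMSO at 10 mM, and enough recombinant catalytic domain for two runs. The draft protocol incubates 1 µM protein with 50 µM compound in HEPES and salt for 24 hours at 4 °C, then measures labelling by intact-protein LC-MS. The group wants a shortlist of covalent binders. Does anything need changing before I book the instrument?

I should run the screen as drafted, diluting the stocks straight into the protein and including the usual DMSO wells.

The target did give me pause, because OTUD7B can lose its intact-protein signal in screens of crude reaction mixtures. Those chloroacetamides are made with excess activated ester, which is often quenched with hydroxylamine, and the hydroxylamine travels into the assay. With such a library, I would test the protein's tolerance first and, if it proved sensitive, consider screening unquenched.

Our compounds came as purified solids, however. There is no leftover ester to destroy, and hydroxylamine enters at no stage. A quench tolerance test would spend protein on a reagent it will never meet.

I will calculate percentage labelling as 100 × adduct intensity divided by the summed intensities of modified and unmodified protein. The shortlist will hold the strongest single adducts of the expected mass, leaving out anything that adds more than once. Strong labelling can simply reflect reactivity or lipophilicity, so the best fragments will need a selectivity check afterwards. I can book the instrument today.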